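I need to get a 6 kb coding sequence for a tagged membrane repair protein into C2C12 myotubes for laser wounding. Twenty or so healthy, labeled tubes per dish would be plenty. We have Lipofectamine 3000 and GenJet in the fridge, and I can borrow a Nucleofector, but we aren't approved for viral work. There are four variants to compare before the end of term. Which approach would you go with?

I'd use Lipofectamine 3000 on myoblasts and then fuse them. Formed myotubes transfect poorly, and twenty tubes requires only modest efficiency.

1. Seed low-passage cells on laminin-coated 35 mm glass-bottom dishes.
2. At 70 to 80% confluence, add 2.5 µg endotoxin-free DNA with 5 µL P3000 and 5 µL Lipofectamine. Change the medium after six hours.
3. Switch to 2% horse serum the next day, near confluence, and feed daily.
4. Wound on days 4 to 6, choosing similarly dim to moderate tubes, since overexpression can alter repair.

Pilot one variant alongside a GFP control, then run all four together. If only GFP works well, borrow the Nucleofector, which often handles large plasmids better (Kit V, program B-032). Stable pools are worthwhile only if the project outlasts the term.

If you try GenJet, skip the manufacturer's suspension protocol, which can impair fusion. Transfect attached myoblasts at about 95% confluence and start differentiation about 3.5 hours later.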